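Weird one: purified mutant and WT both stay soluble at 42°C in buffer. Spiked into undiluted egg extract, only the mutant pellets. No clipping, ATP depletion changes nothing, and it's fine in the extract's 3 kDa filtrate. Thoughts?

My best bet is that the mutant partly unfolds at 42°C and gets caught by something large in the extract, most likely other proteins that are aggregating. Alone, it can refold without meeting a sticky partner. If this is Xenopus extract, 42°C is a severe heat shock, so plenty of endogenous protein will be coming down. Your controls argue against proteolysis, small molecules and ATP-driven processes.

Next I'd consider crowding, which favors self-association and is absent from the filtrate. Third is binding to a particular partner that pellets, such as membranes or a small heat shock protein complex, neither of which needs ATP.

The quickest test is to heat the extract alone, spin it hard, then add the mutant to the supernatant and heat again. If it now stays soluble, coaggregation is likely, though clearing also reduces crowding, so compare with unheated extract diluted to the same protein concentration. Alongside, heat both proteins in filtrate with 100 to 200 mg/ml Ficoll 70. Mutant pelleting there would show that crowding is sufficient. Keep the spike concentration constant, include room temperature controls, and run matched total, supernatant and pellet fractions.

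If it pellets without heating, binding moves to the top. Wash that pellet with 1% Triton or 0.5 M NaCl. Release by detergent suggests membranes, release by salt suggests an electrostatic partner, and resistance to both suggests aggregate. Should that remain ambiguous, compare mutant and WT pulldowns by mass spectrometry, just below the temperature where pelleting starts.

If you need it soluble, use precleared extract or a lower temperature for coaggregation, dilute the extract for crowding, or use a high-speed supernatant for membranes.

I'd also run a nanoDSF or CD melt on both purified proteins, because soluble at 42°C doesn't mean folded. An earlier unfolding onset for the mutant would explain why only it gets caught.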